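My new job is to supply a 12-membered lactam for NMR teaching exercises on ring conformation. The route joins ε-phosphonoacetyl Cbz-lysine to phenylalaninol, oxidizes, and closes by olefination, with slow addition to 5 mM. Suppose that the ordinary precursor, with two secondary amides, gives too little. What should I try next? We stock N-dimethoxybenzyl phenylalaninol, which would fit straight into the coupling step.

Dimerization is the usual suspect, but slow addition at that dilution already guards against it. What gives me pause is that the convenient modification would park a large group beside the site of bond formation. Substituting an amide can help a chain curl round, yet a curled chain is no use if its reactive end has been walled off.

The stock compound would put dimethoxybenzyl (Dmb) on the nitrogen at the aldehyde's α-carbon. I'd expect a poor yield to fall to nothing, probably because hindrance outweighs folding. I might then dismiss Dmb as useless and lose my best option.

So I'll go back a few steps and put it on the lysine ε-nitrogen. Reductive amination comes first, using Nα-Cbz-lysine, 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol at 40 °C overnight. Phosphonoacetylation follows, and then coupling to ordinary phenylalaninol. After oxidation, that precursor should close in about 80% yield. Four hours in 9:1 TFA/thioanisole at 50 °C will then remove Dmb, along with Cbz, before the students record their spectra.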